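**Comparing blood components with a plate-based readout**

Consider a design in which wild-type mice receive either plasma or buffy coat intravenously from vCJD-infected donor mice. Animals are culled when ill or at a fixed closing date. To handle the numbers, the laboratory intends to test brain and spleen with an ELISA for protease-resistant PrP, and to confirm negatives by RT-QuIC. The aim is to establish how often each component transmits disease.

The customary analysis counts test-positive mice and treats the remainder as uninfected, which leaves out disease that lacks the marker in those organs. Over half of neurologically sick recipients of vCJD blood products are negative on brain and spleen blots, and at least some carry prions. An ELISA seeks the same marker in the same places. RT-QuIC cannot clear the negatives either, because amplification assays miss infectious macaque tissue.

The omission also distorts the comparison, since blot-negative forms make up more of the disease after plasma than after buffy coat. Selection of different prion variants might explain this, as might a lower dose of ordinary prions. In either event, proceed as follows.

1. Keep controls given uninfected mouse blood components to the same age, and record limb and tail weakness throughout.
2. Collect brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots. Keep fixed and frozen samples, including from mice that are well at closure.
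3. Perform PrP immunohistochemistry, including cord, whatever the plate results. Some sick mice have deposits only there. SAF-32 is suitable, with positive and aged negative cord as staining controls.
4. Grade vacuolation and spongiform change blind, by brain region and cord level. Some sick mice have brain lesions without any detectable abnormal PrP, so staining alone is insufficient. Similar findings in controls suggest age, foreign blood or artefact.
5. Classify unexplained signs or lesions without abnormal PrP as suspected disease. Rule out other causes and bioassay a subset, applying the same scoring to those recipients, because transmission is partial and frequently blot-negative again.

Tabulate attack rates with and without spinal-only, symptom-free and suspected cases, and rank the two components only once both sets of figures are in hand.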